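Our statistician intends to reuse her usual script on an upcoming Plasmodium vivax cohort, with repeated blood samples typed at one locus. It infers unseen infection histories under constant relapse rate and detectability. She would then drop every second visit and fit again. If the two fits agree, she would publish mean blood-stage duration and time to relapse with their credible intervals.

Agreement would not show accuracy, because both fits could be short. This model consistently underestimates both quantities in simulated one-locus vivax cohorts. She should simulate a few cohorts with her own visits, detectability and fitted duration shape, at her estimated duration and around three times it, then refit with her priors unchanged. If the known values return in both scenarios, she can publish as planned. Sizeable errors in both directions warrant the description "poorly identified". If the refits undershoot, she should publish her estimates as probable lower bounds.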